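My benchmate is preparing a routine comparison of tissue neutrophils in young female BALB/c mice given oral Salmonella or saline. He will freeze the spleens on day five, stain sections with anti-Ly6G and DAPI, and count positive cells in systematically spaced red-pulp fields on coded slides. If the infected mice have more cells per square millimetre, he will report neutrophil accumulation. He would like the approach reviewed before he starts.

Counts like these arise when an antibody marks the Ly6G-bearing cells in a section and an observer tallies those with a nucleus. Their meaning depends on which cells in that organ carry the marker. In mouse distal colon, the epithelium expresses Ly6G even in health, so staining there overstates infiltration and neutrophils need an independent marker.

His sections are spleen. They contain no colonocytes, and giving the infection by mouth does not change that. Ly6G is an established marker of splenic neutrophils, so the usual interpretation applies.

The rest of the design suits the question. Coded slides keep his expectations out of the scoring, systematic spacing stops him from favouring crowded fields, and the saline group supplies the normal density of red-pulp neutrophils. Expressing the counts per square millimetre makes the sections comparable.

He should go ahead with Ly6G and DAPI as planned, average the fields for each mouse, and report a higher density in the infected group as neutrophil accumulation in the red pulp.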